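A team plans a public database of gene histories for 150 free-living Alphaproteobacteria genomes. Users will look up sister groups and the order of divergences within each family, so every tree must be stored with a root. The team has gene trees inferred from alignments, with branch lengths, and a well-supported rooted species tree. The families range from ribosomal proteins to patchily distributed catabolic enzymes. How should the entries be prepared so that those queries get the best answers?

Question 1. If the team uses parsimonious reconciliation, which costs should it enter?

It should enter 1 for a loss, 2 for a duplication and 5 for a transfer, score every possible root, and retain the cheapest. The standard 1/2/3 gives away accuracy. In simulated prokaryotic families, a steeper transfer cost yields better roots even with abundant transfer or errors in the trees. The cost should therefore never be reduced for the mobile catabolic families.

Question 2. Should every entry be rooted that way?

No. Heavy transfer moves reconciliation roots toward the tips, which would give users wrong sister groups and wrong divergence orders. The steeper cost only slightly eases this in real transfer-rich bacterial families. Such families should be rooted by minimal ancestor deviation (MAD), which selects the position where branch lengths stray least from a molecular clock. Because these trees were inferred from alignments, moderately transferred families should go to MAD too.

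If the extent of the problem is unclear, the team should apply both methods to its widely distributed families. It should pick a trusted, reasonably balanced deepest species split that transfers seldom cross and compare how often each method finds it. Near-tip reconciliation roots where MAD finds the split suggest that the collection is affected.

Question 3. Is this certain to give correct roots?

It is not, since better accuracy means landing nearer the true root on average. The team can rely on the gain from costlier transfer in simulations, and on the tipward skew under heavy transfer. Reconciliation's lead over MAD at low event rates is known from simulations with a correct species tree and is not established in real families. MAD's support in real families is indirect, resting on plausibly balanced roots. The team should build the database with 1/2/5 reconciliation for families with few events and MAD for the rest, recording the method in each entry.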